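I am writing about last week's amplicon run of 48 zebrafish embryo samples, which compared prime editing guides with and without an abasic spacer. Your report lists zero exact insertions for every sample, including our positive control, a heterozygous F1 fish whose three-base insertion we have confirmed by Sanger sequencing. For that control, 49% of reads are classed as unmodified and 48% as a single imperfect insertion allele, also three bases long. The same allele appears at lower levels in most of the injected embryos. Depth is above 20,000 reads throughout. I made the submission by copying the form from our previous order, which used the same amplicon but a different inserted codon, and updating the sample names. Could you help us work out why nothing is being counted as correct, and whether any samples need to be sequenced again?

The likeliest explanation is that the copied form still specifies the previous codon, so the analysis is scoring your intended insertion as imperfect. You probably don't need any resequencing. Your control's split of 49% to 48% is just what a heterozygote should give, and the depth is ample.

We can confirm and correct this as follows:

1. Compare the expected edit on the submitted form with the control's 48% allele and its Sanger result. If the reads match Sanger but the form lists the old codon, that settles it.

2. Send us the full corrected amplicon sequence, with the insertion marked. Please also check the other copied fields, particularly the guide sequences and extensions, and confirm which samples received the abasic spacer guide.

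3. We can then reanalyse all 48 samples from the existing FASTQ files. The control should show about 48% exact insertion, and the same allele should be counted as correct in the injected embryos.

4. If the form has the right codon, we should check that our analysis used it, rather than the settings from your previous order, and that its position and strand are correct. An insertion beside repeated bases can also align at several equivalent positions, which we can resolve by counting reads that match the complete edited sequence across both junctions.

New lab work would only be warranted if the control's reads disagree with Sanger, or if any uninjected controls contain appreciable insertion. In that case, recheck the trace and sample identities first, then repeat the affected PCRs from the original lysates.

For the guide comparison, the rerun should report exact insertions per embryo, both as a share of all aligned reads and as a share of edited reads. Scaffold-derived insertions should be listed separately, using a window wide enough to include both junctions. An abasic spacer is meant to prevent scaffold read-through, so it could improve purity even if the overall yield changes little.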